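A parasite geneticist naturally supposes that if a reporter goes dark when an activator is pulled off DNA, the activating domain was doing the work. But that domain is anchored by a protein called TetR, which leaves with it, and in rodent malaria parasites the anchor alone can drive expression.

Now think of a bacteriologist using arabinose to switch on a replacement gene in a metabolic mutant. The lost trait returns, yet arabinose can bring it back without the gene, by an unknown route. Anchor and inducer were both supposed to be mere equipment.

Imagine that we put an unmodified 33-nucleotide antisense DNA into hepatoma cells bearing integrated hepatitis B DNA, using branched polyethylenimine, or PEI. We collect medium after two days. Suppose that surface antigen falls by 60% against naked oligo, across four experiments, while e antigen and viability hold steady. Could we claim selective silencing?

Our equipment also arrives only with the treatment, and whatever such equipment does gets booked to the feature we care about. For anchor or inducer, read the PEI-DNA complex. With short DNA of unrelated sequence, it can produce this very pattern, possibly by disturbing antigen particle assembly or release. Our entire 60% could be background.

To claim silencing, we must beat a non-targeting 33-mer complex with equal dose, PEI ratio, backbone and strandedness. PEI by itself or with plasmid would be just as inactive as our naked oligo. Then we should show that the target RNA falls, and that knockdown survives a change of carrier.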